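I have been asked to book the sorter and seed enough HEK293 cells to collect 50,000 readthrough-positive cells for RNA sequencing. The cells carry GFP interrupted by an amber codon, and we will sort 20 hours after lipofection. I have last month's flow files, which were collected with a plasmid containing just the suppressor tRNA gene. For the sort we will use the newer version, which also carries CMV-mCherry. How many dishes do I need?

A quick estimate from those files could leave me badly short of cells. A strong Pol II cassette like CMV-mCherry can depress a neighboring Pol III tRNA gene, leaving severalfold fewer green cells even though mCherry and their GFP brightness look normal. I will ask to co-transfect mCherry separately and verify readthrough. Otherwise, I will provisionally divide the old positive fraction by ten. If that gives 1%, with 50% recovery I need 50,000/(0.01 × 0.5), or ten million cells. That margin rests on limited evidence, so a pilot counting green cells among all live cells will settle the dish number.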